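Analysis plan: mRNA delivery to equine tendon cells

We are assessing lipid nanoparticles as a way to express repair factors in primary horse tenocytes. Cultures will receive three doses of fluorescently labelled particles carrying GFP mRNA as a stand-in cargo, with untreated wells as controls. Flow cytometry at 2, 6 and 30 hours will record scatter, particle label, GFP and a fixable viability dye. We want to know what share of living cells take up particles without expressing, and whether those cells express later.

Rationale. Dye-negative cells will not automatically be treated as healthy. In cancer lines, lipid nanoparticles can produce damaged cells with low forward scatter (FSC), nearly normal uptake and negligible expression. An amine-reactive dye can leave about half of them in the live gate, where they would inflate our main outcome. That shortfall is known only for eFluor 450 at one dilution in HeLa, so we will determine whether it applies to tenocytes.

Gating. After excluding debris and doublets, we will overlay treated and untreated scatter plots. The main population and any population with lower FSC but similar side scatter will be gated separately.

Reference stain. At every dose and time, unfixed cells will receive propidium iodide (PI) at 5 µg/mL and titrated Annexin V in calcium-containing binding buffer. They will stand for 15–30 minutes at room temperature in the dark, then be diluted in binding buffer and acquired unwashed. If channels conflict, we will stain sister wells given unlabelled particles with non-fluorescent cargo.

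Live definition. Live cells must lie in the main population and be stain-negative. The fixable dye will be accepted alone only if it agrees with PI/Annexin V on treated tenocytes, whatever it shows on heat-killed controls.

Primary analysis. All particle-positive, GFP-negative events will be back-gated onto scatter. Those in a low-FSC, PI/Annexin-positive population will be classed as damaged or dying. Delay or poor endosomal escape will be considered only for healthy cells.

Bias estimate. We will calculate contamination of the dye-only live gate as h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction of singlets removed by the dye.

Reporting. Each population's frequency, uptake, expression and absolute count will be tabulated. Fewer non-expressers at 30 hours will not by itself establish late expression, because cells may have been lost. If scatter is unchanged and the stains agree, conventional gating will stand.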